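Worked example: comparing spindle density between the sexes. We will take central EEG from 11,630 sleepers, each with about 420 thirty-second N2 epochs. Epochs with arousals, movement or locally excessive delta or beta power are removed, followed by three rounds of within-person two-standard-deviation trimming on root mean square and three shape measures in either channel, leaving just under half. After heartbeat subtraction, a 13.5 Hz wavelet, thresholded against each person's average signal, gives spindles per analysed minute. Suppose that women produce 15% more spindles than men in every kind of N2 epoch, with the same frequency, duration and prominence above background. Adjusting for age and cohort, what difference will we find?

Discarding more than half of N2 could leave unrepresentative sleep. The arousal, movement, delta and beta filters remove particular kinds of epoch, and trimming on amplitude and shape can also remove spindle-rich ones, since spindles contribute to those measures. Absolute density may therefore shift. Changing the sex ratio, however, requires the selection to act differently in women and men. The 15% advantage holds in every kind of epoch, trimming is relative to each person's own distribution, and the denominator counts only analysed minutes. Losses should thus be nearly proportional, with roughly 100 minutes still available per person.

Heartbeat subtraction could remove a little real signal or leave residue in the spindle band. Spindles are not tightly locked to the heartbeat, so an average cardiac template should contain little spindle activity, and a substantial sex bias is unlikely. The wavelet favours events near 13.5 Hz, but equal frequency and duration give both sexes the same sensitivity.

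The personal threshold cancels overall amplitude differences, such as those from skull thickness or electrode contact, but it also responds to the spindles themselves. More spindles raise the average signal and hence the bar for detection. If spindles supply roughly a tenth to a quarter of that average, 15% more of them raises the threshold by about 1.5–4%. This would lose a few marginal events in women, trimming the difference by perhaps a few percentage points. Erasing it would require spindles to dominate the average or most events to lie barely above threshold, and neither is likely.

The adjusted result should show women with a clearly higher spindle density, close to the true 15% and probably slightly below it. As an illustration, 2.0 spindles per minute in men would correspond to roughly 2.2–2.3 in women. The heavy epoch rejection should leave that comparison essentially intact.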